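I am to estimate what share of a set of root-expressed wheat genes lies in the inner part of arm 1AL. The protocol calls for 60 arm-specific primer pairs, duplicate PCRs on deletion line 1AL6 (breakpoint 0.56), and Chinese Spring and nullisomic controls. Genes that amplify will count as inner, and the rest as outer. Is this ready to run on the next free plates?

My controls test the primers, but nothing tests whether the deletion stock really lacks all that I suppose. Long-used lines can carry more than they are known for, and the surplus turns up as a positive result. I remember that Borrelia with a certain kanamycin cassette can grow in gentamicin, possibly through a side activity of the enzyme, so that unchanged cells get counted as transformants.

My equivalent of growth is a band. The breakpoint comes from looking at one chromosome, but my primers will find their target anywhere in the nucleus. Every outer gene that survives somewhere will be counted as inner, inflating my estimate, and the duplicates will agree.

So it isn't ready. Line 1AL6 is known to keep some markers from beyond 0.61. Translocation is the proposed explanation, and the error rate isn't established, so I can't apply a correction. I'll get 1AL3 (0.61) and 1AL1 (0.17), and add several known distal markers spread along the arm. Once I've checked that everything absent from 1AL3 is absent from 1AL1, I'll count genes in three bins, and report the inner share using 0.61 as the boundary.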